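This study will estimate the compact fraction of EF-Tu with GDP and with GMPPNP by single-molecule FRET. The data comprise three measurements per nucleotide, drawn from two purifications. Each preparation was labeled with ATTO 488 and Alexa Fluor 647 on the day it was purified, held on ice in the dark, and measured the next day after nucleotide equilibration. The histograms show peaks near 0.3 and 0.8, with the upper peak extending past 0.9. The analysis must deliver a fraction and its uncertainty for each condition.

The standard analysis counts the whole upper peak as compact, which can overestimate that state when labeled EF-Tu has been frozen and thawed. Such handling, even with 25% glycerol, can unpredictably add a population at E = 0.9–1. These preparations went from labeling to ice to microscope, so that cause is absent.

We will therefore use the standard analysis. We will select doubly labeled molecules, fit both peaks, and divide the upper peak's area by the total, retaining bursts above 0.9. For each nucleotide, we will report the mean and standard deviation across measurements.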